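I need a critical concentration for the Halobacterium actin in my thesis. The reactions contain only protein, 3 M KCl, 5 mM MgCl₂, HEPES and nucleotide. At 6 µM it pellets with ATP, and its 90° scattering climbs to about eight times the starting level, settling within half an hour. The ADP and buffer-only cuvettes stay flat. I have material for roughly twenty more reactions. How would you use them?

Use them for a straightforward titration in your present buffer. Some haloarchaeal actin polymer can be pelleted but cannot be seen optically without a crowding agent such as PEG. Your eightfold, ATP-specific rise shows that yours is easy to detect, so an additive would only risk changing the number you want.

Spend six reactions on twofold dilutions downward from 6 µM to locate the bend. Place ten more around it, with several on either side, and reserve the rest for repeats and an ADP control. Keep temperature, salt, ATP and instrument settings as they were in your first run.

Assembly slows near the threshold, so do not assume that half an hour suffices for every tube. Reread the dilute samples until they stop changing.

Subtract the buffer reading and fit I = b + m·max(0, C − Cc). Here C is total protein, b is the baseline and m is the slope above the critical concentration Cc. Give the estimate with its uncertainty, and state the buffer and temperature.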